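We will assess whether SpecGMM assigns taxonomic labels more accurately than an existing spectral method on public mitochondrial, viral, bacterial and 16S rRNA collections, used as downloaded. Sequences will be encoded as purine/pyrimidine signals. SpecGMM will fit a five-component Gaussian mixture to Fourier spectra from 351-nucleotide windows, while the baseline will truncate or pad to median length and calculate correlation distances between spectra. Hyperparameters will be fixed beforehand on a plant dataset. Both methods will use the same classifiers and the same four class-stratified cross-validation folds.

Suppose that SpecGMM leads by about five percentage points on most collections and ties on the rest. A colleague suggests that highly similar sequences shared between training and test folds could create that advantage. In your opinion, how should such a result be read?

Public collections do contain near-duplicates, and stratifying by class does not keep them in one fold. Absolute accuracies may therefore overstate performance on unfamiliar lineages. To create the lead, however, those sequences must help SpecGMM more than the baseline.

Consider a test sequence passing through each method with its twin in the training set. In the baseline, both are cut or padded identically and yield almost identical spectra, so their correlation distance is near zero. In SpecGMM, they yield almost identical windows and mixture summaries. Both methods should usually label the sequence correctly, which tends to narrow the gap. Indeed, the baseline retains a detailed fingerprint well suited to recognising copies.

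The exception is a close relative with insertions, deletions or very different boundaries. These can disturb a whole-sequence spectrum while changing pooled window spectra little. As a rough illustration, explaining all five points would require a quarter of test sequences to be such cases, with SpecGMM gaining twenty points on them and nothing elsewhere. That could happen in a redundant viral collection, but is less plausible across most of these very different collections. Tolerating length variation is also a real advantage of the representation.

The result is best read as a real, modest advantage for SpecGMM on collections like these, with shared sequences unlikely to be its main cause. Ties near perfect accuracy may simply reflect a ceiling. Claiming the same margin for novel lineages would require rerunning both methods with similarity clusters kept within folds, where both accuracies would probably fall.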